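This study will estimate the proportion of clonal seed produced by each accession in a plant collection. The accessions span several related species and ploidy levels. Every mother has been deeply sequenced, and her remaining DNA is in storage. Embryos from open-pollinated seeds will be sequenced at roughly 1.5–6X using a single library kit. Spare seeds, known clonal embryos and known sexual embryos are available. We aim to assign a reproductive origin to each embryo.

No family will be interpreted until we know how its mother scores against herself at low coverage. Certain genotypes produce enough background mismatch to imitate paternal alleles, even when relatives of equal ploidy behave normally under the same protocol. A borrowed cutoff would label their clones outcrossed.

1. We will process one to three replicates of every mother's DNA alongside her embryos at their coverage, together with the clonal and sexual controls. Downsampled reads will serve only to tune filters, since they omit variation between libraries.

2. We will retain confident biallelic SNPs supported by at least 10–12 reads and thin them to one per kilobase. Percentage match will be calculated separately at maternal homozygous and heterozygous sites, with at least 50 of each required.

3. Replicate scores will be plotted by mother before any pooling. Mothers that agree may share cutoffs, while low-scoring groups will be modelled separately. A wholly failing family without replicates will remain unclassified until they are run.

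4. Cutoffs will come from fifth-percentile quantile regression on replicates and known clones, with coverage and control type tested as predictors.

5. Real clones can score below replicates. For groups lacking known clones, we will therefore lower the heterozygous cutoff by the fifth percentile of ordinary replicates minus that of known clones.

6. Embryos passing both cutoffs will be called probable clones, although selfed unreduced eggs could also pass. Failing only the heterozygous cutoff will suggest selfing, and failing both will suggest outcrossing. Failing only the homozygous cutoff will suggest an outcrossed unreduced egg or a genetically similar father.

7. Unusual families and borderline calls will be checked against flow cytometric embryo-to-endosperm ratios, preferably from the same harvest.

Each cutoff rejects about 5% of clones by design, and recalibration may still miss clones in unusual families. The cause and frequency of high background mismatch are unknown, so we will report every mother's baseline.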